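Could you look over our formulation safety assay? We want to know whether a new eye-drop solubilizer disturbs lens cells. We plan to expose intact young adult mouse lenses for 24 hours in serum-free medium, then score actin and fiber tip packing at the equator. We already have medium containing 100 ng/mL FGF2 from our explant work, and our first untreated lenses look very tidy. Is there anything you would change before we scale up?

Make new medium with 1 ng/mL FGF2 for all groups. Differentiating explants takes roughly a hundred times what maintaining whole lenses does. As little as 5–25 ng/mL damps basal protrusions and draws tips closer together, so that tidiness could conceal an effect of your solubilizer. Omitting FGF2 disrupts packing instead.

Because the evidence is limited, validate your batch first. Align vehicle and freshly fixed lenses at the fulcrum, and confirm that both show smooth young hexagons and more posterior lamellipodia. Otherwise, test 0, 0.5, 1 and 5 ng/mL and scale up with the most faithful dose.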